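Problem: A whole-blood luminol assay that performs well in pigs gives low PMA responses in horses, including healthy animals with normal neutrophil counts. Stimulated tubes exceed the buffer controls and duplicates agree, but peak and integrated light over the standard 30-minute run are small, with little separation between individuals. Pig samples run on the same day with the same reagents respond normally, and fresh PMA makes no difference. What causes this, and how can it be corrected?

The likeliest cause is that the run ends too early. Pig blood peaks about 10 to 15 minutes after PMA, whereas horse blood can take 50 to 60. A 30-minute run then catches only the rise, understating peak and total light and hiding differences between animals. The normal pig results clear the reagents and instrument. Check the following in order:

1. See whether the curves are still rising at 30 minutes. Record for at least 90 minutes at 37°C and integrate over the longer window. The timing may vary with dose and conditions, so confirm that the curves turn downward, and extend the run if they don't.
2. The PMA dose may be too low. Titrate from 0.05 to 5 µM with matched solvent controls, and use the lowest dose on the plateau.
3. Red cells and plasma may be suppressing the signal by absorbing light and scavenging oxidants. Compare final dilutions from 1:20 to 1:200. Rising light per neutrophil with dilution indicates quenching.
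4. Sedimentation may be distorting sampling, because horse red cells settle within minutes. Invert immediately before pipetting and mix gently between readings.

One extended run on three horses, crossing dose with dilution, separates the first three causes. Include opsonised zymosan at about 1 mg/ml, since a strong response would show that any remaining weakness is specific to PMA.

If light stays low, use the more sensitive probe L-012, or let the blood stand for 30 minutes and assay washed cells from the leukocyte-rich plasma. Express results per neutrophil against a horse reference range, bearing in mind that healthy animals may really be similar.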